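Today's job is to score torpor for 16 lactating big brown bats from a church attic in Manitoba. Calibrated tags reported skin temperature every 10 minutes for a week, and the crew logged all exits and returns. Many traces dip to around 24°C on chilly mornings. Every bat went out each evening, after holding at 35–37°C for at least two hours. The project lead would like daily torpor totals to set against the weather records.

My inclination is to use the temperature before emergence as each bat's normal value. Before committing, I should think about when that goes wrong. Bats that use torpor heavily can stay cold for days and may even depart while their skin still reads low. The reference then comes from a cold animal, the cutoff sinks, and real torpor is scored as normal. In that case I would try each bat's 80th percentile minus 3°C and check that the percentile landed among warm readings.

These females, though, sat at 35–37°C for two hours or more before every departure, and none skipped a night. Their pre-emergence readings are exactly the warm reference I need. I will go ahead in the usual way.

1. I will remove invalid readings, including any taken after a tag was shed.
2. For each bat, I will take the last valid reading before each evening's exit and average these over the week.
3. I will subtract 3°C to get her cutoff. An anchor of 36°C would give 33°C.
4. I will plot that line on her trace as a routine check on the calculation.
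5. I will count torpor wherever at least two readings in a row lie under it.
6. Each roost day will extend from her last return to her next exit, and any day lacking more than 60 minutes of data will be left out.
7. I will add up the minutes in all bouts, record the day's lowest skin temperature, and join both to the weather data, keeping bat identity because days from one female are not independent.

In the write-up I will state that the 3°C margin is a working convention, and I can see how much it matters by trying 2°C and 4°C. I will also make clear that these are skin measurements, which can differ from core temperature by several degrees.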